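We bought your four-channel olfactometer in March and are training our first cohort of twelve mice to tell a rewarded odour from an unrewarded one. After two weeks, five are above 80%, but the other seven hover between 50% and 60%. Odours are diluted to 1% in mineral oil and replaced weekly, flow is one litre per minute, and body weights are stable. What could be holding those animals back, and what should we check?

Most likely the seven are licking on nearly every trial, which earns every reward and about 50% correct in a go/no-go task. Five learners suggest the odours and flow are basically fine. Split the scores into hits and false alarms, in blocks of 20 trials, to identify the problem.

If both are high, add a 5 to 10 second timeout for false alarms and require about half a second of sampling before licks count. If accuracy improves late in sessions, they may be starting too thirsty, so give a little of their water beforehand.

If both are low or responding fades, suspect motivation or reward delivery. Stable weight doesn't guarantee motivation, so compare it with baseline (about 85% is typical, subject to your protocol). Check that licks register and drops are around 3 to 5 microlitres, then repeat a session or two of shaping.

If mice withdraw before the odour arrives, gradually lengthen the required nose poke. Also check whether the seven share a rewarded odour, channel or testing time. If so, verify flow on that channel, try fresh vials and rotate the running order.

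Allow another week, then fall back on a more distinct odour pair. Run your five learners briefly with plain oil in clean vials and lines too. They should drop to chance unless they are using valve sounds or airflow.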